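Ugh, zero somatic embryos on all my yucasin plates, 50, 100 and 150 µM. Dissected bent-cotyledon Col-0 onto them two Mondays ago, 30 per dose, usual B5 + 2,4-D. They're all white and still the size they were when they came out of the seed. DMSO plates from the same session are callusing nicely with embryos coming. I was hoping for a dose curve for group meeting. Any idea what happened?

Most likely they died from going straight onto yucasin, which can kill freshly dissected embryos at doses they tolerate a day later. White and unchanged suggests almost immediate death or arrest, so these zeros can't tell you about embryogenesis. Your healthy controls largely clear the dissection and base medium.

Next time, give them one day on B5 + 2,4-D without yucasin, then transfer them all, controls included. That's still well before new embryo identity appears. Use fresh stock at 0, 25, 50, 100 and 150 µM, all with 0.1% DMSO, added to cooled medium. This early sensitivity isn't well characterised, so plate a few directly onto 50 µM too: if only those die, it's the timing.

Something could also have gone wrong with the stock, so check the weighing and dilution. Also check that the control's DMSO matched your top dose, since a 10 mM stock would have meant 0.5 to 1.5%. Include 50 µM from the old stock: if only that kills precultured embryos, it's the stock. If you still get death without a useful range, try lower doses, or L-kynurenine as another way to reduce auxin synthesis.

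Today, move some white embryos to inhibitor-free 2,4-D medium, where growth within a week would mean reversible arrest. Fluorescein diacetate staining beside a few controls will give you a same-day viability check. For group meeting, show that with side-by-side photos and counts, as an inconclusive run with no growth after direct plating.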